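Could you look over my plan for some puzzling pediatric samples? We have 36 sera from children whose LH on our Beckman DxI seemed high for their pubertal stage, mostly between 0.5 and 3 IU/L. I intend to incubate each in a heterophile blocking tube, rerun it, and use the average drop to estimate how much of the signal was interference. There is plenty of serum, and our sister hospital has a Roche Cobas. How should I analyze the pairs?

Prepare for scattered large increases, which would wreck your average drop. On the DxI, these tubes can create false LH signal, possibly because their mouse antibodies interact with the assay's goat anti-mouse particles. Most sera will barely move, but perhaps a quarter could rise 2- to 40-fold. That frequency rests on limited evidence, so check your own product with several interference-free sera.

Above all, measure untreated and treated aliquots on both analyzers. Plot the treated/untreated ratios on a log scale, and report their median, their range, and the fractions that doubled or halved. Flag changes beyond 2.8 times your replicate coefficient of variation. Add a Wilcoxon signed-rank test, remembering that it can miss a few huge errors.

Next, estimate the usual platform bias from untreated pairs and inspect each flagged child. A rise on the DxI alone points to the tube and must never be issued as corrected LH. A fall into agreement with Roche supports real interference. Keep investigating discordant untreated results, whatever blocking does.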